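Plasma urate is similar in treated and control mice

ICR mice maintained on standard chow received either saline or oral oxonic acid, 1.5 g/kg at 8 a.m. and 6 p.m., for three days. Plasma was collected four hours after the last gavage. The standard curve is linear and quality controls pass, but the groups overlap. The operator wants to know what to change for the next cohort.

The usual response is to suspect bad dosing and give more, but this assumes that injection results scale to gavage. Even when delivered correctly, this regimen can leave four-hour urate near control values, apparently through incomplete uricase inhibition.

Run a time course before another full cohort. Sample saline and inhibitor groups around one, two, four and eight hours after dosing, since your single time point cannot exclude an earlier rise. Confirm that both groups lie above the quantification limit, dilute plasma immediately in ice-cold 5% perchloric acid, and read it within a day.

If you need higher urate, pilot 1.5 g/kg inosine with each dose, keeping inhibitor-only and inosine-only controls. A result of only about 120 µM is expected for the combination.

You could also try potassium oxonate alone at 250 mg/kg orally each day for seven days. This can raise urate in Kunming mice, but check for accompanying kidney injury. Neither remedy is assured, because experience is limited and varies by laboratory. Adopt one only after confirming it locally.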